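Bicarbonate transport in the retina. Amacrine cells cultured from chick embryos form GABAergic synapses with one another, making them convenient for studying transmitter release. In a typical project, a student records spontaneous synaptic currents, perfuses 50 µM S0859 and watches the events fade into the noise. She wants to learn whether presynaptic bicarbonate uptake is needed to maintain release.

Synaptic events also vanish when the receiving cell stops detecting transmitter. S0859 at this concentration can shut down postsynaptic GABA-A responses, though that knowledge rests on limited hippocampal work and needs checking in chick cells.

Bypass release by puffing 30 µM isoguvacine in tetrodotoxin before, during and after exposure. With internal chloride and pH controlled, plot current against voltage. A slope that collapses only in the drug means the missing events cannot demonstrate reduced release. Infer a transporter role only if genetic suppression also reduces events while leaving that slope intact.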